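Dear student,

An antibody coating index is supposed to reveal which gut bacteria the immune system targets, by comparing sequences from coated and uncoated fractions. It can also shift with how unevenly the fractions were sequenced, possibly because error filtering strips rare variants from the shallower one. Whenever groups differ in a side quantity that enters a score, they can seem to differ in the thing we care about. Now to your plan.

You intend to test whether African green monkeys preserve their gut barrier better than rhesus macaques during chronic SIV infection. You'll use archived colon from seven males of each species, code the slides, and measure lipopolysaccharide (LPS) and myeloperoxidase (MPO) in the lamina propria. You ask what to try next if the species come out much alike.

Your index is stained area, and your side quantity is what each colon holds in health. On the modest evidence available, uninfected green monkeys already exceed uninfected rhesus in both markers and overlap some chronically infected ones, with unbroken epithelium and hardly any LPS in remote nodes. Perhaps their phagocytes hold it locally, though that is untested. A tie could therefore hide the very protection you seek.

Please get uninfected blocks of both species, and judge each infected group by its departure from its own baseline. Then measure epithelial breaks with claudin-3, and stain axillary nodes for LPS and E. coli. I would expect stable staining, continuous epithelium and nearly clean nodes in your green monkeys, against a rise, breaks and spread in your rhesus.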